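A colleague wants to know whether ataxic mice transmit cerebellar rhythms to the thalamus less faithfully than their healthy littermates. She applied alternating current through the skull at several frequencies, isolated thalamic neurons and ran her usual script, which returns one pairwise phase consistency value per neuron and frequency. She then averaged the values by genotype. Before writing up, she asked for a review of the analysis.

The genotype averages cannot yet be interpreted. Pairwise phase consistency rewards spikes that share one phase, but cerebellar stimulation often produces two clusters half a cycle apart, probably because the folded cortex contains oppositely oriented Purkinje cells. Balanced clusters score near zero even when timing is precise. A genotype could therefore look impaired simply because its clusters are more evenly matched.

She should inspect every neuron's phase histogram at every frequency and rerun her script on doubled phases, which superimposes opposite clusters. To identify responders, she should take the N phases θ, calculate the phase-locking values |mean(exp(iθ))| and |mean(exp(2iθ))|, and test whichever is greater. A cutoff of 4.2/√N is cautious for independent spikes, although she should allow for multiple frequencies and check bursty neurons using false, unrelated cycle lengths. A responder is bimodal when the doubled score wins.

She can then compare genotypes on both scores and on the bimodal fraction, after excluding residual artifact and phase-dependent spike loss. The evidence comes from anesthetized rats, so her histograms must establish how common the pattern is in mice.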